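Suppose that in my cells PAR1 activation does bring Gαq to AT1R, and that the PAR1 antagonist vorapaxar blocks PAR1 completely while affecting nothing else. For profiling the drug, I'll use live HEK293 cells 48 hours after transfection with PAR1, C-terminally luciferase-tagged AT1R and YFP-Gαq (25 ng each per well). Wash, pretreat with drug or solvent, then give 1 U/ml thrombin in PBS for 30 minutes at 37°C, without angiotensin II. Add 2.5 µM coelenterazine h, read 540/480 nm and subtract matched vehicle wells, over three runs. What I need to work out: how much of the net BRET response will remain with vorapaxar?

The net response is the BRET ratio with thrombin minus that of the matched vehicle wells. Constitutive proximity between AT1R and Gαq subtracts out, so any response surviving complete, selective PAR1 blockade would need a route from thrombin that bypasses PAR1.

One candidate is direct proteolysis of the sensor. However, the C-terminal luciferase and YFP-Gαq are both cytoplasmic, where thrombin cannot reach them in intact cells. The extracellular parts of AT1R are accessible, but thrombin is a selective protease, present here at roughly 10 nM, and AT1R has no established thrombin-activated tethered ligand. An appreciable residual would require both substantial cleavage and a product that raises BRET, which is unlikely.

Another candidate is a second thrombin receptor, chiefly PAR4. It is less sensitive to thrombin than PAR1, and any endogenous contribution in HEK293 cells should be small beside that of transfected PAR1. It would also have to bring Gαq to the tagged AT1R to register. With no angiotensin II added, there is no direct agonist response at AT1R to persist either.

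Essentially none of the net BRET response should therefore remain: about 0%, within the scatter of the assay. The raw 540/480 nm ratio will stay above zero, but wells given vorapaxar and thrombin should read the same as their matched vehicle wells.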